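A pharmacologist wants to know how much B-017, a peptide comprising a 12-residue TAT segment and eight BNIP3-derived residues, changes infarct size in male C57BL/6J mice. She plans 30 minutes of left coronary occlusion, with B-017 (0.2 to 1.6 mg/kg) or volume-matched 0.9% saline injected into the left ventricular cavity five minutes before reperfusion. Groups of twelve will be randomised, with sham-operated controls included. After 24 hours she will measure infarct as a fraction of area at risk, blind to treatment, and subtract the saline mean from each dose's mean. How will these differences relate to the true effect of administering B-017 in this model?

Each difference should estimate the true average effect of giving that dose of B-017, with a negative value indicating a smaller infarct. Randomisation makes the groups comparable, blinding protects the measurement, and expressing infarct as a fraction of area at risk allows for variation in where the ligature sits. The saline mice share the anaesthesia, ischaemia, ventricular puncture and injected volume, so the effects of those procedures cancel in the subtraction.

The most tempting objection is that there is no TAT-only or scrambled-peptide group. TAT is strongly cationic and might have biological effects of its own, so some of any protection could come from the carrier. That would undo the interpretation if she were claiming that the eight BNIP3-derived residues were responsible. Her question, however, is what administering B-017 does, and the TAT segment is part of B-017. Anything it contributes belongs to the effect she wants to measure. Subtracting a TAT control would remove that contribution and answer a different question, so saline is the right comparator.

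The remaining uncertainty is ordinary sampling error. As a rough illustration, if the standard deviation between mice were 10 percentage points, twelve animals per group would give each difference a standard error of about 4 points and a 95% confidence interval of about 8 to 9 points either way. A large reduction would be clear, while neighbouring doses might be hard to rank. Because all doses share one saline mean, Dunnett's method is a suitable way to compare them with it. The shams show how much injury surgery alone causes and do not enter the subtraction.

The straightforward reading holds. Her differences should be unbiased estimates, within sampling error, of how much each dose of B-017 given just before reperfusion changes infarct size at 24 hours in these mice.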